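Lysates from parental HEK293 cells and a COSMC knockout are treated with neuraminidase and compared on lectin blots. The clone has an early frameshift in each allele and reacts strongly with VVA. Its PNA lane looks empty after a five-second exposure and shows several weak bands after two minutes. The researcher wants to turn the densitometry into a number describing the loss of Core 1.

The edit removed a chaperone but left the synthase gene, C1GALT1, intact. The presumed pseudogene COSMC2 appears to help a little synthase fold, so those weak bands may contain Core 1.

Write each lane's intensity as binding to Core 1 plus background, B. For equal loading and a common, unsaturated exposure, the parent gives W = S + B, where S is its Core 1 signal. The clone gives K = rS + B, where r is the share of that signal retained. Subtracting B and dividing yields

r = (K − B) / (W − B).

Calling the weak bands background sets B equal to K, which forces r to zero by assumption. B therefore needs its own measurement. Omitting lectin misses cross-reactivity, and competing sugar suppresses both genuine and cross-reactive binding. An identically desialylated C1GALT1 knockout removes Core 1 while preserving unrelated binding, so it supplies B.

A reproducibly positive r probably indicates surviving Core 1, although it measures lectin binding and cannot count glycans. Evidence for the backup remains limited, so check whether additionally deleting COSMC2 brings K down to B.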